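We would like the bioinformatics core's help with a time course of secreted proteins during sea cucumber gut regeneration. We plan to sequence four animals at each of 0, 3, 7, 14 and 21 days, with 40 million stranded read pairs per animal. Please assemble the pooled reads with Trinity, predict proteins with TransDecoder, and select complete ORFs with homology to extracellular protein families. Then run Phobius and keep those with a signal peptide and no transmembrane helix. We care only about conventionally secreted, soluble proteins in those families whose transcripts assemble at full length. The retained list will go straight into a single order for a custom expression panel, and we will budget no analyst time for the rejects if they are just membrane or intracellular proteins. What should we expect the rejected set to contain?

My first thought is that the rejects will be receptors, membrane-anchored proteins and intracellular relatives that share domains with extracellular families. Before writing them off, I need to consider whether a soluble secreted protein could get the same verdict.

A fragment missing its amino terminus could, but you only want full-length transcripts. Unconventional secretion is likewise outside your scope. Signal peptides can be confused with membrane helices, although Phobius is built to separate the two, and sea cucumber signal peptides should follow ordinary eukaryotic rules. Given the right protein sequence, I would expect few such errors.

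But a full-length transcript does not guarantee the right protein sequence. TransDecoder favors long ORFs, and "complete" means that it found a start and a stop, without establishing that the ribosome uses that start. If an unused, in-frame AUG lies upstream of the real one, the prediction gains a false amino-terminal extension. The signal peptide then sits internally, where Phobius may call it a transmembrane helix or miss it. A protein you want would look exactly like a membrane or intracellular reject.

I see nothing in the plan that catches this. The homology match survives because the domain is intact, and deeper sequencing cannot help because the transcript is already correct. Relatedly, a full-length transcript with no in-frame stop in its leader can be labeled 5′ partial and dropped before Phobius sees it.

I therefore expect mostly true membrane and intracellular proteins, plus a minority of wanted secreted proteins with misassigned starts. I think some such losses are likely, though this is an inferred risk and I cannot size it without the data.

Since you get one order, I would budget a short rescue pass first. Rerun Phobius on the family-matched rejects, including the 5′ partials, from each downstream methionine preceding the conserved domain. Then inspect only those that now pass, adding them where the new start agrees with secreted homologs.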